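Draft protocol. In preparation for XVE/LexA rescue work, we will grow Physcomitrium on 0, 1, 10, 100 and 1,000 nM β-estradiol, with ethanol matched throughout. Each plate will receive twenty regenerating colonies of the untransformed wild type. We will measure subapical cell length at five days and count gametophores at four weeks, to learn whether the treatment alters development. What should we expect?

Comments. Tenfold spacing can hide stages that lie close together. In inducible moss rescue, every step from mutant to nearly normal growth can fall below 1 nM, inside this protocol's first gap. That requires an estradiol-responsive transgene supplying something the plant lacks, however, and these plants have neither the transgene nor the deficiency. A broad series is the ordinary way to look for side effects, and suits this job. If the treatment is harmless, colonies should match the solvent controls throughout.

1. Pour the five concentrations as drafted, with replicate plates.
2. Measure cell lengths on day five.
3. Move colonies to ammonium-free medium at the same doses.
4. Count gametophores at four weeks, and compare each dose with solvent alone.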